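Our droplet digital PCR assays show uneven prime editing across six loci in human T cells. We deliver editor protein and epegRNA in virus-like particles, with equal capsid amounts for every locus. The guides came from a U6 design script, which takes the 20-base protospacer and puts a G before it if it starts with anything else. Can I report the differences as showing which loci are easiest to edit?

Best answer: Your edited droplets reflect both the locus and the short-lived editor–guide complexes that the particles carried in. The script gives any non-G protospacer a 21-nucleotide spacer, which probably loads less well and can reduce editing around three- to fivefold. Equal capsid amounts won't correct that. Before blaming those loci, rebuild their spacers at exactly 20 nucleotides, either keeping the first base (T included) or swapping it for G. Evidence is limited and the effect varies by sequence, so test both beside the originals at equal doses below saturation.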